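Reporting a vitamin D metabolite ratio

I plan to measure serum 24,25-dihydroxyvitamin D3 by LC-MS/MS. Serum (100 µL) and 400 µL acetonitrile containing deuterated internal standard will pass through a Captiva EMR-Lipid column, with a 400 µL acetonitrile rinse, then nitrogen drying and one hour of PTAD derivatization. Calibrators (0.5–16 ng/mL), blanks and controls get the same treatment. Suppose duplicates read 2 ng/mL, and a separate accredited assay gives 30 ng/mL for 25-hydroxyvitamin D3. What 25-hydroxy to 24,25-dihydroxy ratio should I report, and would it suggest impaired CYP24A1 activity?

Let's start with what could move the denominator. We might lose some metabolite on the lipid-removal sorbent, or get incomplete PTAD derivatization if the residue stays damp. But the deuterated standard goes in before both steps and, assuming it is labelled 24,25-dihydroxyvitamin D3, shares those losses. The calibrators get the same treatment, and 2 ng/mL sits comfortably within their range.

Next, could a co-eluting dihydroxy isomer inflate our reading and hide a deficiency? Marked CYP24A1 impairment usually gives ratios above about 80, so our true concentration would have to be below roughly 0.4 ng/mL. Over four-fifths of the signal would need to be interference, which is unlikely with reasonable chromatography.

We are also combining two assays, so their calibration biases won't cancel. Even a 20% error in either, though, only moves us between about 12 and 19.

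So we divide 30 by 2 and report a ratio of 15 by mass (about 15.6 on a molar basis), with both concentrations alongside. That lies within the usual range of roughly 5 to 25, with ample substrate present, and does not suggest impaired CYP24A1 activity. It doesn't exclude heterozygous carriage, since carriers often have normal ratios.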